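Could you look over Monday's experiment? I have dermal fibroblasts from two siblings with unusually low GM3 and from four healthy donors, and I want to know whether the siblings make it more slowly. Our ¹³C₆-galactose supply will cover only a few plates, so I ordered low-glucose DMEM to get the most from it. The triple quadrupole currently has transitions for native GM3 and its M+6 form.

Use your regular 25 mM glucose DMEM, and add an M+12 transition. Cutting glucose is likely to waste your tracer, because even partial restriction reportedly lowers labeling substantially. Slower lipid production may outweigh any gain in enrichment.

On Sunday, seed 12-well plates with around 100,000 cells per well. On Monday, give the unstarved cultures fresh medium containing 2.5 mM labeled galactose. Stop all six lines at 10, 22 and 34 hours, and extract portions containing 30–50 µg of protein with internal standards.

Acquire singly charged GM3 and lactosylceramide at +6.02 and +12.04, then combine the two signals for each lipid. Cells convert UDP-galactose into UDP-glucose, so most labeled molecules carry two heavy hexoses. Your present method would see less than a third of them. Confirm that label increases with time before comparing the siblings with the donor range.

The size of the glucose effect is not established. Before using the new medium, try 0, 5 and 25 mM glucose for 24 hours with equal tracer, comparing protein-normalized labeled amounts and labeled fractions.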